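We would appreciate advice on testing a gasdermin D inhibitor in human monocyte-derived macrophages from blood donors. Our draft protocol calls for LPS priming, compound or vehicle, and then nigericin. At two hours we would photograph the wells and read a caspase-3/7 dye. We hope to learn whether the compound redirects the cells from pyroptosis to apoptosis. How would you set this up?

A nigericin snapshot is the standard choice, but it could hide the switch you are seeking. In mouse marrow-derived macrophages lacking gasdermin D, nigericin can produce necrotic-looking swelling despite active apoptotic caspases, while ATP produces shrinkage. Your dye also marks pyroptotic cells. Reports vary between groups, and both human cells and inhibitors need checking directly.

Start with three hours of 100 ng/mL LPS, adding dye and 0.1 µg/mL propidium iodide (PI) for the last two. With both compound and vehicle, compare no trigger, 20 µM nigericin and 5 mM ATP. Add ATP wells with an NLRP3 blocker, because ATP can shrink cells by other routes. Image continuously for several hours, treating dye signal ahead of PI as corroboration only.

Should dye-positive, compound-treated cells swell with nigericin but shrink with ATP, choose ATP, provided NLRP3 blockade prevents lasting fragmentation. Your conclusion then covers ATP alone. Should nigericin give shrinkage and dye signal well before PI, keep it. If neither activates the dye, revisit priming and detection. Otherwise, assess the compound without classifying by shape.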